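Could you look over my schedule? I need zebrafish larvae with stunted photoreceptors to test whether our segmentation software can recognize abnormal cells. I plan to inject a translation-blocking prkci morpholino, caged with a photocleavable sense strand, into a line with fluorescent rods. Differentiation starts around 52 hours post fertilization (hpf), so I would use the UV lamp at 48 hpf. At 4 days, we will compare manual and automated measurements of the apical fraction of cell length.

Most people would start with 48 hpf too, but anecdotally, uncaging from about 42 hpf onward leaves photoreceptors looking nearly normal at 4 days. Your software could have nothing to detect.

Irradiate at about 30 hpf, which reduces the apical fraction by more than half. Give at least 20 minutes of UV, since shorter exposures aren't known to suffice. You will lose roughly three quarters of the rods, so prepare extra larvae. Keep injected siblings unirradiated, because the cage may leak, and look for smaller apical domains than theirs, intact layers and enough cells to measure. If the groups look alike, stain for PrkCi before drawing conclusions.

Why would later exposure fail? Nobody has established the cause. Cage breakdown, morpholino binding and turnover of existing protein might take too long. It is also possible that pigment shields older eyes, or that early knockdown acts on progenitors.

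You can make your test specimens without settling that, so book the lamp for 30 hpf.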